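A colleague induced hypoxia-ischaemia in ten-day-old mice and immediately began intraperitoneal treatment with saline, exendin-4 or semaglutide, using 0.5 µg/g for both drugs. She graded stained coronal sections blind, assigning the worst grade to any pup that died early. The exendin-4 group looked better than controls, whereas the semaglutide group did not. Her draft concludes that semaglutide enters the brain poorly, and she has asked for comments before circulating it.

An injury grade reflects both a drug's action on the brain and any harm it does through the rest of the body. At this dose, semaglutide can make injured pups hypoglycaemic for a day or more and increase mortality, while exendin-4 can leave glucose intact. The added damage, together with worst grades for dead pups, could cancel real protection. Poor entry therefore does not follow from her data.

She should first tabulate deaths and replot the survivors alone. In new injured pups, she should read glucose in all arms at baseline, 30 minutes, 2 hours and 24 hours. That cohort should receive saline or one injection of semaglutide at 0.25 or 0.5 µg/g, each with and without oral glucose, starting at 2 mg/g and rechecked for correction. If the higher dose with glucose beats saline with glucose, masking is supported. This comparison matters because the explanation is still unproven. She should also exclude cooling as a source of benefit. Should glucose prove normal, brain exposure becomes a reasonable next question.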